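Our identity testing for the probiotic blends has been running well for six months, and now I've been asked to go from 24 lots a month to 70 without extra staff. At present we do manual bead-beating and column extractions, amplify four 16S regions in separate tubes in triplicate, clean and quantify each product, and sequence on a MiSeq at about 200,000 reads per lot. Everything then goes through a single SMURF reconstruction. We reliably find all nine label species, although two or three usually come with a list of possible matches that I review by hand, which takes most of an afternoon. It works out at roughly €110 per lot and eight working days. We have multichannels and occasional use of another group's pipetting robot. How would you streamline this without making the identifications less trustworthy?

I'd drop the triplicates and pool each lot's four products before cleanup. That takes you from twelve PCRs to four, with one bead cleanup and one plate-based quantification. Replicate PCRs add little with such abundant template, and your past yields will give you fixed pooling volumes. Multiplexing saves more, but needs primer rebalancing, so try it only if PCR remains the bottleneck.

Next, move to 96-well bead-beating and magnetic bead extraction, keeping the lysis equally vigorous. Build it around multichannels, so the robot is a bonus. Run about 35 lots fortnightly with unique dual indexes, an extraction blank, a no-template control and a reference blend, or weekly if turnaround matters more than cost. Around 50,000 reads per lot will probably do, but first subsample old data to check your scarcest species.

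For the review, turn six months of decisions into a version-controlled table of accepted match lists, and have a script flag only new matches, missing species or unexpected organisms. Keep the full SMURF database, because restricting it to label species could hide substitutions. If those two or three species keep getting flagged, reconstruct a few old lots from each region alone and compare the lists with the joint run. Combining usually helps, but SMURF fits read counts, so uneven amplification and sequencing errors can add matches that one region would exclude. A shorter list isn't necessarily right, so check it against the other regions' reads and your strain's known sequence before adopting it. Where 16S cannot separate a label species from an unacceptable relative, add a species-specific qPCR.

Before switching, run about 20 retained lots both ways against preset acceptance criteria, plus blends with one species omitted or replaced by a close relative. Those show that a bad lot still fails.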